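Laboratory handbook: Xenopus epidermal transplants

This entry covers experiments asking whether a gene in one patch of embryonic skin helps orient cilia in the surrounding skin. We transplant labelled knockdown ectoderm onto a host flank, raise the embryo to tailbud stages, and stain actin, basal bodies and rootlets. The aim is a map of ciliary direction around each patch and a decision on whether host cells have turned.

Establish that a transplant has integrated before interpreting its map. Survival is insufficient, because in the hydrozoan Clytia a poorly integrated graft can redirect distant cells without any candidate knockdown. That evidence is slim, and strain is only a suspected cause, so let your controls show whether frog skin behaves similarly.

1. Prepare control transplants in every session, changing only the knockdown. An occasional artefact can easily miss a small control group.
2. Collect deep actin stacks from uncompressed embryos and build side views. Squashing or projecting the tissue hides raised patches.
3. Score shape with the polarity channels off. Flag protrusions, radial rosettes and smooth borders encircled by elongated donor and host cells, judging against unoperated skin. This step matters most, because it separates healing from gene function before the result can sway you.
4. Draw conclusions about the gene from flush, unflagged transplants alone. Analyse flagged ones separately and give their frequency per treatment, because the knockdown could also impair healing.
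5. Log each patch's position relative to known orienting signals. In Clytia, a nearby Wnt3 source can mask reversal, so a negative result beside a strong cue may mean little.
6. Compute directions as atan2(Δy, Δx). For these multiciliated cells, measure from rootlet tip to basal body and take a circular mean per cell. The Clytia measure, from apical centroid to basal body with offsets below 1 µm counted as unpolarised, is meant for cells with one cilium.
7. Compare circular means and spreads within, ahead of, beside and behind the patch, using embryos as replicates because neighbouring cells are coupled. Always include the flanks. In Clytia, both causes reverse cells behind the graft, but artefacts are radial and continuous across the border, whereas core polarity knockdowns spare oral and lateral neighbours.
8. Repeat by injecting morpholino and tracer into one ventral animal blastomere at about the 16-cell stage. Reorientation that persists in flat, unoperated skin and is absent from controls supports a real effect.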